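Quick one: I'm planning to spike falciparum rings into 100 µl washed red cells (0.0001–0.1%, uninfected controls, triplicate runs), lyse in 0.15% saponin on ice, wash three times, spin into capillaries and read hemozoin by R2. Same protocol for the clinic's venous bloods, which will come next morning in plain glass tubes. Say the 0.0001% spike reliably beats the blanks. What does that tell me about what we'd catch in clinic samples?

I make 0.0001% roughly a thousand parasites in 100 µl of packed red cells, equivalent to about five per microlitre of blood. Carrying that sensitivity over to patients depends on recovering a similar share of a very small amount of hemozoin, against a similar background.

My first thought is that whole blood adds plasma, white cells and platelets. In anticoagulated blood, though, I could wash the cells and remove most of those before lysis, and the three later washes would clear remaining soluble material. I would expect a modest background shift at most, which uninfected donor blood would reveal.

But these samples are coming in plain glass tubes, which contain no anticoagulant, and glass activates coagulation. They will clot within roughly an hour, and by morning nearly all the red cells, including the infected ones, will be held in a retracted fibrin clot. I could no longer pipette a red cell suspension comparable to the spikes. Saponin permeabilises membranes but does not dissolve fibrin, so clot fragments would lyse poorly and would not load properly into capillaries. Discarding the clot loses most of the parasites, while keeping it retains haemoglobin whose deoxygenated or oxidised forms can raise R2. That is a failure of sample preparation, capable of giving both missed infections and false signals.

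So the spike result would show detection at 0.0001% in washed cells, but would give no detection limit for these clinic samples, which I expect to be largely unusable with this protocol. I would ask the clinic to collect into EDTA or heparin tubes, mix immediately and refrigerate. Then I would repeat the dilution series and blanks in whole blood held overnight in the same tubes, and check patient samples against microscopy or PCR before quoting a clinical sensitivity.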